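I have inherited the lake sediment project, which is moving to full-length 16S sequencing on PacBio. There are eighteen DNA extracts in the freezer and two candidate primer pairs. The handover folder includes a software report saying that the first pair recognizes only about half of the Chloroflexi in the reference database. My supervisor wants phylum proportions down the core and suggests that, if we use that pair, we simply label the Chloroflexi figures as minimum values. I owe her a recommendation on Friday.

Calling them minimum values assumes I know the sign of the error, and I don't. Long reads still come out of a competitive PCR. A group's final share is its starting share multiplied by its fold amplification, divided by the community's average amplification. If our Chloroflexi differ from the references, or their neighbors match even worse, they could come out inflated.

So I need a pilot. I'll sequence replicated extracts with both pairs under our final cycling conditions. On those very tubes I'll run qPCR for Chloroflexi, the other abundant phyla and total bacteria, using plasmid standards. Group copies over total copies gives a reference share, and I'll divide read share by that. A ratio above one matters as much as a ratio below it, provided the departure exceeds replicate scatter.

I'll also put plain mismatch counts beside position-weighted scores, since the simpler count may follow the reads better. Support for that is slim, so I'll see which fits ours. Because qPCR has biases too, any serious conflict goes to shotgun sequencing. On Friday I'll recommend keeping both pairs until we have measurements.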